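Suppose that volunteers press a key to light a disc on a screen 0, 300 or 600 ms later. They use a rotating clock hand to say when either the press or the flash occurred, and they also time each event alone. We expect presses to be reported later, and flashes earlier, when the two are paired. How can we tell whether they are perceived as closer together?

Measure time from the press. With perception unchanged, reports follow densities fA and fO, taken as normal with baseline variances and means bA and d + bO, where d is the delay and bA and bO are baseline biases.

Now assume that a fraction p of reports describe the wrong event. Press reports then have density (1 − p)fA + p·fO, so their mean moves by p(d + bO − bA), roughly pd. Flash reports move oppositely. At 600 ms, 3% errors give 18 ms apiece without any perceptual attraction, so means cannot settle the question.

The density does distinguish the accounts, because errors leave the main peak in place and add a cluster at the other event. Plot each person's untrimmed reports, fit p by maximum likelihood, and compare AIC with no-change and causal-inference binding models.

In online tone tasks, this mixture suits about a fifth of adults best yet can win when fits are pooled, which is reason to check with flashes. Fit individually, and present the shift with and without those it fits best.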